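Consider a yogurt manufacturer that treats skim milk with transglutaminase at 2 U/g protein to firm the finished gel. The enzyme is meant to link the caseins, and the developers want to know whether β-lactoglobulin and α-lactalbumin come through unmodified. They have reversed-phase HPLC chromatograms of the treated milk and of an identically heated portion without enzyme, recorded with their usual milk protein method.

Peak areas alone cannot settle this question. After cross-linking, whey peaks can hold steady or grow while the monomers disappear, probably because linked products elute beneath them. The size of this bias is unknown.

Divide each treated area by its control area. A ratio above one, beyond repeatability, signals interference, while a ratio near one is inconclusive. Then separate both milks by size on non-reducing SDS-PAGE beside milk protein standards. Weaker whey monomer bands indicate modification, whatever the chromatogram shows. Without such independent evidence, report preservation as unconfirmed.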